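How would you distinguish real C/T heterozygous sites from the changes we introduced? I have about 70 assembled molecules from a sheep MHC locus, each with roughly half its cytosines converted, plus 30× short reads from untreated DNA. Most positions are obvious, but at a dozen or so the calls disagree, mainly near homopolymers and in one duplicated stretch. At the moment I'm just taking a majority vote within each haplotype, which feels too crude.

I'd replace the vote with a strand-aware likelihood, and let the untreated reads anchor the genotype. At 50% conversion, a true C reads as T half the time, so a majority vote is close to a coin toss. The useful asymmetry is that a true T should almost never read as C.

First separate the molecules by haplotype and converted strand, using variants that conversion cannot mimic, and collapse any with the same conversion pattern. For each haplotype, give a true C a probability of about 0.5 of reading T, and a true T about 0.01 of reading C, refining both from your unambiguous sites. Ten independent Ts with no Cs then favor T by roughly 1,000 to one, while several good Cs establish C. Estimate conversion by sequence context, especially CpG if native methylation could protect it. Opposite-strand molecules, if you have them, are particularly valuable because they carry an unconverted G or A at that position.

Combine this with the genotype likelihoods from the untreated reads. A real heterozygote should show roughly balanced alleles there, with one haplotype essentially all T and the other a C/T mixture. A converted C/C site gives a mixture on both haplotypes and almost no untreated Ts.

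Your dozen conflicts are probably mostly alignment problems. Near homopolymers, conversion can lengthen T runs and shift gaps, so realign locally against both candidate haplotypes with conversion-aware scoring, and count only untreated reads spanning the whole run.

In the duplication, trust long molecules anchored in unique flanks over the short reads. Remap the untreated reads to your own assembled haplotypes, since sheep MHC can differ greatly from the reference. Excess depth, allele fractions near 25% or 75%, or more than two haplotypes suggest collapsed copies. Also check for molecules that switch haplotype midway, as these may be chimeras.

I'd inspect all twelve by eye, require about 100:1 odds, and settle any important leftovers by copy-specific PCR and Sanger sequencing of untreated DNA.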